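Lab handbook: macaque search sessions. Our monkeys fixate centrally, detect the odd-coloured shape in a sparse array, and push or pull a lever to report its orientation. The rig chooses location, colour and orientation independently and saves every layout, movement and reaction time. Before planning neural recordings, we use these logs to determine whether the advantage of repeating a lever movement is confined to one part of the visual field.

1. Build history columns from the unfiltered log, since deleting trials first shifts the lags. For k = 1 to 8, score movement R_k and colour C_k as +0.5 for a match with k trials earlier and −0.5 for a mismatch. Store the target separation d_k and the earlier occupant P_k of the current target location (target, distractor or blank).

2. Regress reaction time on R_k, P_k, R_k × P_k and C_k in a mixed model, letting effects differ between animals. Include all lags at once so each is adjusted for the others. Graph switch minus repeat against lag for each occupant, with confidence intervals.

3. Choose an older window in advance, such as lags two to eight. Test the benefit at changed locations for lag one and for that window's mean, then test the contrast. This step matters most, because older responses can prime other locations even when the most recent one does not. Write "strictly location-specific" only when both intervals rule out a meaningful benefit.

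4. Replace the movement terms with H = Σ R_k × λ^(k−1) × g(d_k), bounding the retention parameter λ between zero and one. Fit complete transfer (g = 1), no transfer (g = 1 at d = 0, otherwise 0) and graded transfer (g = exp(−d/σ)). Obtain each animal's λ and σ by maximum likelihood and rank the fits by AIC. Offering only the extremes would force partial spread into the wrong category.

5. Predict blocks withheld from fitting, because fitted data flatter a model. Also draw predicted lag curves over observed ones, because the best-ranked model can give too much transfer early and too little later.

6. Report your own estimate of delayed transfer without assigning a mechanism. Support for it is limited and comes from humans, and this regression is a simplified stand-in for evidence-accumulation modelling. Crowded arrays with unchanging distractors may leave little priming past one trial.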